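Can a measurement fail when its target is there all along? Consider oxidised glutathione, measured in blood by an enzyme reaction. After extraction with dichloromethane, samples read about half what they should against unextracted standards, probably because dissolved solvent slows the enzyme.

Or consider peptides from immune cells, prepared for mass spectrometry. Routine desalting can let detergents and polymers through, and these probably weaken ionisation, so that fewer peptides are identified. In both cases, something travelling with the target dampens the readout.

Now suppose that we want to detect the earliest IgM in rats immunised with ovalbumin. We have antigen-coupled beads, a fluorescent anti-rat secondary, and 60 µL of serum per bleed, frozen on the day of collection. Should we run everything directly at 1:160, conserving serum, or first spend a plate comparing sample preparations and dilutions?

Again a crude sample meets a delicate detection step. IgM corresponds to the glutathione or peptides, and complement, a set of serum defence proteins, to the solvent or detergent. This interferent is native, though, so changing an extraction reagent won't help. In mouse serum it can cut bead signals two- to tenfold, turning weak responses negative while strong ones stay positive. For rats that is only a suspicion, and results vary among laboratories and species.

So spend the plate. Dilution can rescue abundant IgG, but it thins scarce IgM along with the complement. Heat portions of early, peak and negative sera at 56°C for 30 minutes, and run them beside unheated portions from 1:20 to 1:160. If weak positives stand further from the negatives, heat every sample, begin at 1:20, and derive the cutoff from about 25 negatives heated likewise.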